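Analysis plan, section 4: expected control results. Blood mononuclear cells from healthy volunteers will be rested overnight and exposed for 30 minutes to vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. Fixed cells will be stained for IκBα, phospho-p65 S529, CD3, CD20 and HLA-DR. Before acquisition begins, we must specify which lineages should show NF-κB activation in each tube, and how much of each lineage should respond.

The endpoint is an early signaling event, so the absence of ionomycin does not lower our expectation for T cells. Cytokine protocols would suggest a partial response, but protein kinase C can activate IκB kinase without an added calcium signal.

We therefore specify that PMA will activate essentially all T cells and B cells, with no robust monocyte response. LPS should activate monocytes strongly and leave both lymphocyte populations unchanged. Monocytes will be approximated as HLA-DR-positive cells lacking CD3 and CD20.

Each lineage will be compared with the same donor's matching vehicle gate. Activation requires both lower IκBα and higher phospho-p65. A pilot will establish the size of each shift, since a population can move as a whole and still overlap vehicle. A large, stationary T cell subset after PMA will trigger checks of reagent, temperature and fixation.

These expectations rest on few donors and a single dose and time. The pilot will confirm them locally, and will be repeated if we switch to freshly isolated cells.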